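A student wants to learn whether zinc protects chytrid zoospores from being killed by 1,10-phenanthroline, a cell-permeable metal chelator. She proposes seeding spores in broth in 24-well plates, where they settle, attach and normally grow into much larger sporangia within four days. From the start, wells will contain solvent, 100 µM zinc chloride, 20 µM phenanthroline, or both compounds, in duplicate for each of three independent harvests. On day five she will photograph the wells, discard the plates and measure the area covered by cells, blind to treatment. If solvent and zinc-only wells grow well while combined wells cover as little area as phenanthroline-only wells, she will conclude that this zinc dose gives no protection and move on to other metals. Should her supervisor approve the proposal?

Her question is about killing, but her measurement is the area covered after five days, which mostly reflects growth. The negative conclusion holds only if any spore that zinc keeps alive also goes on to enlarge.

There is a reasonable case that it would. Zinc is in fivefold excess and binds phenanthroline well, so it may simply neutralize the drug and restore everything. The combined wells would then fill, and the result would be clear. Zinc toxicity or a poor harvest would not mislead her either, because the zinc-only and solvent wells would expose them.

But suppose survival and growth come apart. Phenanthroline is known to bind iron and copper as well as zinc, and broth components will tie up some of the added zinc. The remainder might preserve whatever keeps a spore alive, while residual chelator inside the cell withholds another metal needed for growth. The zinc complex could also inhibit development itself, which the zinc-only wells cannot reveal. Since both compounds stay in throughout, protected spores could sit attached, alive and tiny for five days. Beside mature sporangia, they would cover about as little area as dead ones.

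I think full rescue is more likely than this arrest overall. However, her decision rule applies only when growth has not returned, and in that case living but arrested cells are a serious possibility. Blinding and replication cannot separate them from dead cells, still photographs may not either, and discarding the plates destroys the evidence.

Attachment makes the distinction cheap to test, because she can change the medium without losing settled cells. After photographing, she should gently rinse all wells, check that cells remain, add plain broth and photograph again four or five days later. Growth in combined wells but not phenanthroline-only wells would show protection. Growth in both would mean that the chelator had arrested at least some cells. No growth from retained cells in either would reasonably justify moving on.

The supervisor should approve the proposal once this washout replaces discarding the plates on day five.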